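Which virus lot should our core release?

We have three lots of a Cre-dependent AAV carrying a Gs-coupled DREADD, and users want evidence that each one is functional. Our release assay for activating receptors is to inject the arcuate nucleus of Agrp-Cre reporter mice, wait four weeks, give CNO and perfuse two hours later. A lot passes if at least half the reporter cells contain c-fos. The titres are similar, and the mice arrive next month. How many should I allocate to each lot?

The detail that matters is the pairing of a Gs-coupled receptor with AgRP neurons. In these cells, Gs can phosphorylate CREB and drive days of feeding without detectably inducing c-fos. Your threshold suits Gq receptors and could fail three good lots, however many mice you use.

Base release on phosphorylated CREB (pCREB). Give freely fed mice CNO at 1 mg/kg intraperitoneally early in the light phase, since fasting itself raises pCREB. At two hours, score the percentage of reporter cells positive for pCREB in each mouse. Compare each lot with its own saline group and with reporter-only mice given CNO.

Run a pilot to estimate the CNO-minus-saline difference, Δ, and the between-mouse standard deviation, σ. Then allocate about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05.

The evidence for this pattern covers few conditions, and your vector may express at a different level, so stain for both markers in the pilot. Never reject a lot solely for lacking c-fos.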